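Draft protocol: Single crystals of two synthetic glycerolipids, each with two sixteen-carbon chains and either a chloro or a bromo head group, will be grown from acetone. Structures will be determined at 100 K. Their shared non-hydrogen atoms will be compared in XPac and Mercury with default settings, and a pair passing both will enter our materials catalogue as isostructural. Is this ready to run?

Comments: The catalogue entry describes all of the packing, but neither pass guarantees that all of it was compared. When a test can be satisfied by a fragment, objects that share the fragment pass however much they differ elsewhere.

Long-chain lipids commonly crystallise in bilayers, with each molecule's closest neighbours alongside it. I would suspect that Mercury's default 15 molecules could all come from one bilayer, as can happen with other elongated compounds. They would then match even if successive bilayers were offset differently. XPac is no automatic safeguard, because alternate molecules alone can form a pattern that repeats in three dimensions. Two different stackings could thus be catalogued as one. These lipids may well be isostructural, but the draft needs the following changes to show it.

1. Display any 3-D construct from XPac and confirm that no molecules are skipped, however low the dissimilarity index.
2. In Mercury, allow molecular differences and compare 30 molecules, or at least 20 if computing is limited, at tolerances of 20% and 20°.
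3. View the cluster, and enlarge it until it crosses into the next bilayer.
4. Enter the pair as isostructural only if both construct and overlay are complete. Otherwise, record the shared portion and how the rest differs.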